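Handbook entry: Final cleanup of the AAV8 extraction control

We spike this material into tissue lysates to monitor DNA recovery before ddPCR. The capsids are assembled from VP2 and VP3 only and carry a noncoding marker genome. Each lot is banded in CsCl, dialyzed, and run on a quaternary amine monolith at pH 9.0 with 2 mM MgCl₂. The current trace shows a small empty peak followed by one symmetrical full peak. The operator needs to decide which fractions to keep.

Pool the full peak as usual. With ordinary AAV8, a single peak would deserve a second look. Full capsids with an exposed, negatively charged VP1 N-terminus survive CsCl banding and may transduce less well. They separate as a late peak with 10 mM MgCl₂, whereas 2 mM is unverified. These capsids contain no VP1, however, so that population cannot form and the buffers can stay as they are.

1. Locate the full peak by its higher A260/A280, because packaged DNA raises absorbance at 260 nm.
2. Leave out leading fractions that overlap the empty peak, since empty capsids contribute no template.
3. Combine the remaining fractions across the full peak. Cutting deeply into its trailing side would only waste usable control.
4. Neutralize the pool promptly and exchange it into storage buffer, because prolonged alkaline holding alters capsid proteins.
5. Measure DNase-resistant genomes by ddPCR, so that the assigned value counts only packaged DNA.
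6. Freeze single-use aliquots, so that every extraction receives material with the same handling history.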